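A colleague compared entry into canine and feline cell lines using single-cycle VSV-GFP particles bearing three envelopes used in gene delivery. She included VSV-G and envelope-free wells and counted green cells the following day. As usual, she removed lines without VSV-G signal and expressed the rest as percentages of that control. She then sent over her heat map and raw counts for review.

Green cells appear when an envelope delivers the core and the cell supports its expression. Your excluded lines may obstruct only VSV-G delivery, so reopen their counts. Restore any line in which another envelope reproducibly exceeds envelope-free background, because that demonstrates a functioning core. Label the remainder unresolved. Replace the percentages too, as poor VSV-G entry inflates them: compare each stock with itself on a fixed susceptible line. Few selectively resistant lines have been characterised, so check any single-envelope positive by receptor knockdown or antibody blocking.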